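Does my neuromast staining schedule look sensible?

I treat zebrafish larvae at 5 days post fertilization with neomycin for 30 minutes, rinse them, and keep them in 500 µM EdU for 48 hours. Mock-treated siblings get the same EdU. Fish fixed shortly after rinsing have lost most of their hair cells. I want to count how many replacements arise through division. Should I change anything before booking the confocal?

A hasty answer would tell you to move the EdU into the antibiotic bath and recover the fish without it. That would miss most of the divisions you want to count.

Such advice belongs to prolonged damage, for example a full day in gentamicin. There, precursors probably replicate their DNA while the drug is still present, and label supplied afterward can miss the increase. Your treatment lasts 30 minutes. Proliferation peaks roughly 12 to 21 hours after acute injury, when your fish are already sitting in EdU, so keep your schedule.

Fix at 48 hours and stain for EdU, nuclei and a hair cell marker such as otoferlin. Take stacks of the same neuromasts in every fish, count double-positive cells, and average within each larva. Compare with the mock-treated siblings, which will have some labeled hair cells from normal growth. For a separate estimate of total replacement, subtract the mean count in your early fixed fish from the counts after recovery.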